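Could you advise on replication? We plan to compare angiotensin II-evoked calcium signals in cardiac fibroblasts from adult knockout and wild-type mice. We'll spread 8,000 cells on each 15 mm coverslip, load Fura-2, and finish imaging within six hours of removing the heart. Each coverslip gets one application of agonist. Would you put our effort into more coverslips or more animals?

Receptor desensitisation is the usual concern with this agonist, but a single application per coverslip takes care of that.

I also paused over your thin seeding, since the way cells are kept can alter their later performance. Diatoms raised on agar containing a little bacterial broth, for example, give more colonies in a subsequent DNA transfer than equal numbers raised without it. In cardiac fibroblasts, about five days of sparse culture produces a myofibroblast-like state with weak calcium release and no measurable entry. That is why longer cultures are kept above roughly 300 cells/mm², by seeding 10,000 cells in 10 µL.

However, that change needs time in culture, and you will finish on the day of isolation. Spread the cells as planned, confirm that freshly isolated wild-type cells give measurable signals at that spacing, and put the effort into animals. Average a few coverslips per heart, treat each heart as one replicate, and run both genotypes on each imaging day.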